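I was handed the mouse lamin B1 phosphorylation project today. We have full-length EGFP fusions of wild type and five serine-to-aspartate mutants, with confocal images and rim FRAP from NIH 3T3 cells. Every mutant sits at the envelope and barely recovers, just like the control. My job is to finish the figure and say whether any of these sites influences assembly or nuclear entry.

A farnesylated lamin can sit still at the rim because its lipid holds it there, even if it polymerizes badly. Our images and curves could therefore share one false negative.

Above all, I need six more plasmids: wild type and each mutant with the CaaX cysteine changed to serine. I'll run all twelve in 3T3 cells at similar brightness. Unanchored mutants must be judged against unanchored wild type, whose rim will also be weaker.

At 24 and 48 hours I'll score about 200 cells per construct, calling them nuclear or cytoplasmic if that compartment holds at least 75% of the signal, and otherwise mixed. I'll bleach rim, nucleoplasm and cytoplasm separately, with free EGFP as a reference, and calculate mobile fraction as (plateau − postbleach)/(prebleach − postbleach).

A defect confined to the unanchored version would suggest compensation by the lipid, and I'd follow up by pelleting purified protein. The precedent is a single fly mutant, so I may find nothing. Even then, endogenous lamins could be covering a defect.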